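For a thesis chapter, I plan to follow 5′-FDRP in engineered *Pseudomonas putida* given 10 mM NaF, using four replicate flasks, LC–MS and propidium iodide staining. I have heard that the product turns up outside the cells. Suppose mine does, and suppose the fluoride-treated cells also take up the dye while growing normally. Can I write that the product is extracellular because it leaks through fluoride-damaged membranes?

You can present leakage as a likely contributor, but you cannot state it as the cause. Follow what goes into each measurement.

1. Product in a culture sample divides among medium, wash and pellet. In this system most is in the medium and very little is in the extract, so the pellet alone cannot represent production. Take 2 mL before dosing and at 2, 24 and 48 hours, and spin at 5000 × g for 10 minutes.

2. Each portion needs its own measurement. Keep the supernatant, wash once with 50 mM phosphate buffer, and keep the wash. One suitable extraction uses three 0.5 mL portions of 60% ethanol with 10 mM ammonium acetate, pH 7.2, each for 1 minute at 78 °C. Calibrate into the submicromolar range.

3. A measured amount equals the true amount times its recovery. Pellet losses would make release look greater, so determine recovery with spikes and divide by it.

4. Call the corrected medium, wash and pellet amounts M, W and P. The extracellular share is M/(M + W + P). For an unquantifiable pellet, use the quantification limit as P, which gives a lower bound.

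5. Dye uptake reflects membrane damage. Stain producers and nonproducers at 24 hours with NaF, equimolar NaCl or no added salt. NaF damages both strains and NaCl does not, which lets you attribute the damage to fluoride itself.

6. M is the sum of whatever escaped damaged or dead cells and whatever intact cells exported. LC–MS sees only that sum, and the dye does not track the product. Export would also fit a nearly empty pellet.

Given the results you suppose, write: "5′-FDRP accumulated mainly in the medium, and fluoride damaged the cell membranes. Part of the release is likely to reflect leakage, although intact cells could also export the product."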